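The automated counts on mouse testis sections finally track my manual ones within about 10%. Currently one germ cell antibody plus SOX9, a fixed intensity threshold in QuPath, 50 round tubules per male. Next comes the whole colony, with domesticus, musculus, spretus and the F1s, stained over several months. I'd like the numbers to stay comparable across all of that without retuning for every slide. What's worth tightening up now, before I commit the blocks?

I'd tighten fixation first, then replace the fixed threshold with a rule that adjusts to each staining batch. Drift over months is your biggest risk, especially if it coincides with genotype.

Standardize age, fixative and timing, for example fresh 4% paraformaldehyde for 24 hours at 4°C with the tunica nicked, though keep your current protocol if it works. Record testis weights. Cut sections at one thickness shortly before staining, since stored slides lose antigenicity. Reserve enough of each antibody lot, and fix the retrieval and imaging settings. Spread genotypes across batches, and include a section from the same reference block in every run, ideally on every slide.

In QuPath, segment nuclei on DAPI, using StarDist if they are crowded, then classify by marker intensity relative to background and the reference section. If one rule doesn't hold, train a single object classifier across taxa and batches. Either way, freeze the script and software version, and restain any batch whose reference counts drift beyond a preset limit, say 10 to 15%.

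Before committing, run about three males from each group against blinded manual counts, including your most depleted F1s. Look at the direction of the error, because 10% overall can hide a consistent undercount in one genotype. Check antibody performance in spretus particularly. Also, a general germ cell marker can miss what changes in a meiotic arrest, so add SYCP3 or the acrosome stain PNA now if you need to know where cells are lost.

Fifty tubules is reasonable. Sample them systematically across two or three well-separated sections, with a fixed roundness cutoff, and keep the empty ones. Report germ cells per Sertoli cell alongside both raw counts, tubule diameter and the fraction of empty tubules, since Sertoli numbers can differ too. The male is your replicate. Keep the raw images and hand-check a few tubules per batch, so any later correction only means rerunning the script.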